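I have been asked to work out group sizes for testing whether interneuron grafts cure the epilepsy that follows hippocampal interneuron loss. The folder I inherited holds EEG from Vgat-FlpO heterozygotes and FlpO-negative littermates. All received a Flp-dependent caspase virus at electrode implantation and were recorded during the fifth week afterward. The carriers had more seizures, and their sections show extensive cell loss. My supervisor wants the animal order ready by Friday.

Ordinarily I would treat the gap between genotypes as the seizure burden that replacing lost cells could remove, but that gap mixes ablation with genotype. These heterozygotes can seize after surgery alone, at rates resembling those weeks after ablation. I could badly overestimate the treatable effect and order too few mice. The sections cannot settle this.

The evidence for that susceptibility is thin, so I need a pilot in our colony. I will randomize carrier littermates to ablation or control with identical surgery. Caspase kills upon expression and leaves no clean baseline, so I will use the diphtheria toxin receptor, with receptor-plus-saline and reporter-plus-toxin controls. After two weeks of recovery, I will record at least a week of continuous video-EEG, dose, and continue through week five.

For each week, I will subtract the controls' mean change in seizure frequency from the ablated group's. That difference and its variability will set the graft group sizes. If mice seize at baseline, we are at most treating epilepsy worsened by cell loss. Friday's order should cover the pilot.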